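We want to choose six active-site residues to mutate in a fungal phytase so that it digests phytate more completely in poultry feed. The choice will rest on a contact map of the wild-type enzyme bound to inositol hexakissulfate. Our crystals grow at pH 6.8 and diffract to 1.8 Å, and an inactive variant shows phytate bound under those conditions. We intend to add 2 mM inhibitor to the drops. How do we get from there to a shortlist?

Measure inhibition against pH first, and build your contact map from crystals soaked at the most inhibitory pH they survive.

Contacts require density, and density scales with occupancy, which is at best [L]/([L] + Ki) at ligand concentration [L]. For a competitive inhibitor, Ki = IC50/(1 + [S]/Km), where [S] is substrate concentration. A charged mimic can weaken about a hundredfold over 2.5 pH units. If Ki were to rise from 0.1 to 10 mM, your 2 mM soak would fall from 95% to 17% occupancy, leaving little to map. Bound phytate offers no guarantee, possibly because phosphates can accept protons where sulfates cannot.

So determine IC50 at fixed [S], along with Km, from pH 6.8 to well past the activity optimum. Transfer crystals into fresh, concentrated buffer at the best pH, with precipitant and nearly saturated inhibitor. Keep that pH, buffer and inhibitor concentration during cryoprotection.

Support for this approach comes from one enzyme, so trust your own curves. Shortlist contacting residues only once an omit map shows the whole ligand, oriented by its axial sulfate.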